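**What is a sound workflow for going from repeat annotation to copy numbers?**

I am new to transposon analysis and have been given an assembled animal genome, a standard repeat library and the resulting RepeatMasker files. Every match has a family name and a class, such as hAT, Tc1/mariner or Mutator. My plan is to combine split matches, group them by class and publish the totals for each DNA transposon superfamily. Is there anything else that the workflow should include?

**Best answer:** Add a stage that tests each family's classification. The class column is copied from the library, so an error there moves all of a family's copies at once and can account for a superfamily's entire total. Combining split matches leaves that error intact.

Families whose transposases are already verified can be counted immediately. For the others, work through these steps.

1. Pull their consensus sequences from the library and make six-frame translations.
2. Compare these with well-established transposases, never letting an entry serve as its own reference. For Mutator, cover a wide range of clades and include the related hAT and P groups.
3. Profile-align each candidate to a curated alignment of the superfamily's catalytic domain. Give this the greatest weight, looking for the two aspartates, the glutamate and the conserved stretches around them. Examine borderline cases in a maximum-likelihood tree, provided that they align.
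4. Use structural features only as corroboration. Mutator-like elements usually duplicate 8–11 bp of target DNA, but their inverted repeats may be missing or hundreds of bases long.
5. Mark families with no identifiable transposase as unconfirmed, except where matching ends and target site duplications link them to a family that passed.
6. Look for overlooked families by running tBLASTn against the genome with one transposase per known clade, and assess them likewise.
7. Test your sensitivity on known, divergent members that you left out of the references.
8. Sum the insertions from accepted families and show the rest separately. When nothing is accepted, report "none confirmed" with the raw number in a footnote. Old or nonautonomous elements can fail, so avoid writing "absent".

The evidence for this problem concerns Mutator, particularly in vertebrates, and supplies no error rate for other superfamilies. These steps will show how your own library release fares. If you cannot run them, flag any vertebrate Mutator total as unverified.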